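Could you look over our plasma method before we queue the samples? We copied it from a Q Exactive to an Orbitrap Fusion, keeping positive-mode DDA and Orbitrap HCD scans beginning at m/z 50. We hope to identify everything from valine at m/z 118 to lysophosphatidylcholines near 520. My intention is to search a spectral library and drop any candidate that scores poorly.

You could end up rejecting correct lipid identifications. A Fusion detects fragments poorly beyond about five times the first mass, so starting at 50 degrades spectra for precursors above roughly 250.

Start at 85, which reaches about 425, and try 100 for your heaviest lipid fragments. Collect valine's m/z 72 in another injection from 50, restricted to precursors below 250.

Not every laboratory sees this effect, so first run a lipid standard at 50, 85 and 100, changing nothing else. If its heavy fragments gain absolute intensity, the scan range was suppressing them.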